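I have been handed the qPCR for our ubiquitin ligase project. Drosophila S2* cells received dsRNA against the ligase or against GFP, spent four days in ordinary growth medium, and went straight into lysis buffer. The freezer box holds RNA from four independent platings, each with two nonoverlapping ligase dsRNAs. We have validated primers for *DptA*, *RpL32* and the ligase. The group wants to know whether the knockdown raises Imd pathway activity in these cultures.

Will *DptA* do? I would distrust it in flies six hours after a heavy *Providencia rettgeri* infection. There, Diptericins can look normal despite loss of an Imd inhibitor, possibly because they are already fully induced, while *Attacin D* shows the excess. Infection can also bring in Toll. Which transcripts receive that second input depends on the stimulus, and it can conceal a repressor that acts only on transcription driven by Relish alone.

These cells, though, went from growth medium into lysis buffer. Nobody added bacteria or peptidoglycan, so the controls should be far below full induction, with no challenge to engage Toll. Diptericin is a sensitive readout in that state. I will use the primers we have.

1. I will treat the RNA with DNase and reverse transcribe equal amounts, keeping controls without reverse transcriptase.
2. I will run all three assays in technical duplicate with water blanks, then inspect the melt curves and check that *RpL32* is steady.
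3. I will confirm that both dsRNAs reduced the ligase transcript.
4. For each sample, I will calculate ΔCt = Ct(*DptA*) − Ct(*RpL32*). Subtracting the ΔCt of the matching GFP control gives ΔΔCt, and the fold change is 2^(−ΔΔCt).
5. I will compare ΔCt values with plating as a block, counting four biological replicates, and report confidence intervals.

Labs have had mixed results over which transcripts reveal derepression, so I will check my own baseline in the raw Ct values. If the answer is negative, I will ask for a Pickle knockdown to verify that our cells can respond. If both dsRNAs raise *DptA*, I will report that the ligase appears to restrain resting Imd activity.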